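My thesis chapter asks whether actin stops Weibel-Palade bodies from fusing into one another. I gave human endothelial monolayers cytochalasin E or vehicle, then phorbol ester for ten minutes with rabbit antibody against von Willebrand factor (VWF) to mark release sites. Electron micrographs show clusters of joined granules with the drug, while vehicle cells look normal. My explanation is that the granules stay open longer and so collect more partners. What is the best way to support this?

Most people would measure how long fused granules persist, but that cannot establish your explanation. Cytochalasin alone leaves them open for minutes without increasing cumulative fusion. Clusters become common when antibody is also present, probably because trapped VWF stalls clathrin-mediated retrieval. Normal-looking vehicle cells cannot exclude this.

Repeat drug and vehicle, each with and without antibody during stimulation. Gold-label external VWF after fixation, without permeabilising, and score the fraction of fused granules touching another in serial sections. Take the drug's effect from the antibody-free pair. An increase confined to the antibody pair points to obstructed release.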